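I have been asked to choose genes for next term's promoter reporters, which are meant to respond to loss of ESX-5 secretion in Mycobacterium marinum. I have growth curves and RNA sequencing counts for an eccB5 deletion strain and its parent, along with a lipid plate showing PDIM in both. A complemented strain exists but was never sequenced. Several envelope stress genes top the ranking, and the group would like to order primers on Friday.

My ranking is only useful if it reflects eccB5. That gene is normally essential, and a permeable outer membrane lets cells survive without it, so I could be ranking responses to an unrelated envelope fault. The lipid plate excludes PDIM loss alone. Other causes are poorly documented, so I need to test our own stocks.

I will plate the exact parent, deletion and complement in triplicate, adding an MspA-expressing leaky control if we have one. That means diluting OD600 1.0 cultures 1:10 in 0.5% agar at 37°C and spreading 10 ml over each 7H10 plate. Each gets a disc with ampicillin (200 µg) and clavulanic acid (25 µg). When the lawns close, I will calculate zone areas as π × (diameter/2)².

If both derivatives exceed the parent beyond replicate scatter, despite PE_PGRS secretion returning in the complement, I will assume a secondary defect. Either way, primers must wait for expression data from the complement. I will keep only changes it reverses, and label them as specific to a leaky background if the stocks fail.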